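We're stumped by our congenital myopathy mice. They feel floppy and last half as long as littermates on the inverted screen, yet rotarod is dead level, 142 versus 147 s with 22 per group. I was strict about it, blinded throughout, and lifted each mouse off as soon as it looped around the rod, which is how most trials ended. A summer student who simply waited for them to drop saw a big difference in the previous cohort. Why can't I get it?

Most likely your endpoint removes the part of the test where weakness shows. Stopping at the first loop measures how long a mouse can keep pace, which depends largely on coordination. Waiting for the drop adds how long it can hang on. Littermates can probably ride around for a good while, whereas weak mice soon lose their grip, just as on the screen. You and the student could both be right.

Your own videos can't show this, since you removed the mice before they fell. If the student filmed, rescore those runs blind for time to first loop, number of loops and time to fall. Otherwise, rerun your mice on the same ramp, with three trials at least 15 minutes apart and padding below, recording the same measures and stopping only at a fall or the time cap.

- If first loops match but the mutants fall sooner afterward, with fewer loops, the endpoint explains it. Compare the interval from first loop to the trial's end, averaged per mouse. Score trials without a loop as zero, and report how many had no loop or reached the cap.
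- If neither time differs, suspect a difference between cohorts. Compare age, sex, background and body weight, since lighter mice often stay on longer and that can hide weakness. Check that the rod surface and ramp were the same too.
- If those all match, the earlier result may have been chance or bias, particularly if the groups were small or unblinded. I'd then trust your blinded 22 per group over it.

I wouldn't add animals to chase a five-second gap. For a myopathy, make inverted screen and grip strength your main outcomes, and account for size by also reporting hang time multiplied by body weight. If you need firmer evidence, measure force in isolated EDL or soleus, or tibialis anterior in situ, which takes motivation out of it.

Keep your rotarod result in the paper, with the endpoint stated. Keeping pace normally while hanging for half as long is a coherent picture of weakness with preserved coordination, provided the confidence interval around those five seconds excludes a meaningful deficit.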